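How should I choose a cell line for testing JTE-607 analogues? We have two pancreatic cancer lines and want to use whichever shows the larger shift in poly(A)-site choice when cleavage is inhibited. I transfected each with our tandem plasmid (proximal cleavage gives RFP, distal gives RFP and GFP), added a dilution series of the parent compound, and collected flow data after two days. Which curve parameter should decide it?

The usual approach is to fit those curves and pick the steeper one, but transient transfection can shrink the difference between lines. Both may give convincing dose responses while the contrast you need stays hidden. Your data can establish inhibition within each line, but I would not choose between the lines with them.

Integrate the reporter first. Move it into a doxycycline-inducible piggyBac vector, provide rtTA and a selection marker, and do likewise for a control missing the proximal site. Co-transfect with transposase, keep three independent pools per construct in each line, and select for around two weeks so that unintegrated plasmid disappears.

Next, induce both lines together with vehicle or 0.1 to 10 µM JTE-607 and read at about 48 hours. Take median log2(RFP/GFP) from RFP-positive cells, subtract the line's control, and plot against log dose. Compare slopes across pools and choose the line with the steeper fall, which should have the higher processing activity.

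This advice rests on sparse evidence, so confirm your choice by measuring several endogenous isoform ratios with and without the drug.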